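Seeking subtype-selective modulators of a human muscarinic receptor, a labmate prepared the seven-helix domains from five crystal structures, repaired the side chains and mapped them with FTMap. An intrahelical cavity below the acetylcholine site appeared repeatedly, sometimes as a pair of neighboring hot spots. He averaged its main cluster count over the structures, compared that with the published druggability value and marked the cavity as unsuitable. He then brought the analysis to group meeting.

The analysis does not justify that verdict. The published value of 16 does not carry over from soluble proteins to GPCRs, where a main hot spot of 7 to 13 clusters can anchor a potent modulator. Averaging also hides the conformation in which a pocket is most open.

He should reread the five maps separately and ask whether the cavity ever contains hot spot 0, 1 or 2. He should also run FTSite and look for it among the first three sites. One success with either program earns it a place on the shortlist. Failing that, he can merge the paired hot spots, provided their centers are within about 5 Å, and see whether their combined count ranks third or better. Merging rests on scattered examples, so he should record when it decides the outcome.

An overlay of bound ligands and lipids will show whether the cavity is really a separate site. Mapping a known muscarinic modulator complex, with the modulator removed, will show whether three ranks are enough. Even a shortlisted cavity still needs binding experiments.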